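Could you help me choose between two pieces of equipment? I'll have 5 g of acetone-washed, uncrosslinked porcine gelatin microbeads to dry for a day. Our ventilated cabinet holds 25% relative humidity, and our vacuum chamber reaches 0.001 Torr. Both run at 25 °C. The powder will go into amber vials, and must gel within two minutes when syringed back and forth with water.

Your deadline means that the step which removes liquid must also be judged by how fast liquid gets back in. Two equally dry powders can wet at very different rates, and where particles need wet surfaces to join, the slower one can miss much of its mixing.

You couldn't guess which treatment does this, but with these beads it is high vacuum, even without heating. The molecular reason is unknown. Expect the chamber to give slower hydration and a softer gel at two minutes, which could make you discard a sound batch.

Use the cabinet. Spread the beads thinly for 24 hours at atmospheric pressure, confirm stable mass, and seal them without a final pump-down. A 20 µL water droplet should vanish into the powder in about a second. If any beads do go through the chamber, give them an hour in water before mixing.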